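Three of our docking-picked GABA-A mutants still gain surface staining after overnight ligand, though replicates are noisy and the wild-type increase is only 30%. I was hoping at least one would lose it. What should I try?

I'd widen the assay window before making more mutants, because a noisy 30% increase can't distinguish retained from partly lost activity.

1. Try less DNA or a trafficking-impaired background, such as α1 A322D, checking that it responds to your ligand.
2. Use flow cytometry on live, transfection-marker-positive cells, normalising each mutant to its own vehicle across at least four independent transfections.
3. Run full concentration curves, since a saturating dose can hide a tenfold affinity loss.
4. Check that the mutations actually weaken binding, ideally by radioligand assay. Docking picks often don't, so try bulkier substitutions or established site mutants.

If the increase survives a confirmed loss of binding, suspect another site or an indirect effect, and test an inactive analogue and an unrelated surface protein.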